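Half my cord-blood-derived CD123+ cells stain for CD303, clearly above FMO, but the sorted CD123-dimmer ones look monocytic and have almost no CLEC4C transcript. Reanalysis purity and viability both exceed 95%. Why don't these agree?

Most likely the CD123-dim cells are largely CD303-negative and are binding the antibody nonspecifically. An FMO cannot reveal this because it lacks the antibody, and reanalysis purity only shows that you recovered the events you gated.

- Fc receptor binding, probably through CD64, is the first suspect, and in these cultures it can survive a routine block. Combine purified human IgG with a commercial Fc blocker for 15 minutes at room temperature, then stain without washing. Start with 2.5 µL each in 50 µL total, and titrate the IgG and antibody.
- Dye binding is next, especially with cyanine tandems such as PE-Cy7. Add a monocyte blocker, since changing fluorochrome alone may not suffice.
- Real protein outlasting its transcript is possible, since activated pDCs downregulate CLEC4C, but it fits the morphology less well.

Blocking needs vary, so stain one sample unblocked, with each blocker, and with combinations, alongside a matched isotype. Choose whichever minimizes CD303 on CD123-dim cells while sparing the bright ones. Add a fully blocked tube preincubated with excess unlabeled antibody of the same CD303 clone. Specific staining should disappear with this competition, but not with excess unlabeled isotype. Use blood PBMCs for reference, since they supply both true pDCs and monocytes.

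For the next sort, use that block, exclude CD14 and CD11c, then take CD123-bright, CD45RA-positive, CD303-positive cells. Compare CLEC4C, TCF4 and LYZ in the bright and dim fractions, with blood pDCs to confirm the transcript assay works. If identity remains unclear, test IFN-α production after CpG-A. Meanwhile, treat 50% as a probable overestimate of your pDC yield.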